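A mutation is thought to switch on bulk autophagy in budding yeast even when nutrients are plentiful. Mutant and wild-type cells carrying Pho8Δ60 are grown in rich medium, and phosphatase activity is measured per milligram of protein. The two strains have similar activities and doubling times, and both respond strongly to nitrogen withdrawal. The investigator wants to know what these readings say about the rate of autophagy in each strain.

Let autophagy generate active enzyme at rate F per unit protein. Growth with doubling time T dilutes the accumulated signal S, giving

dS/dt = F − (ln 2/T)S.

At steady state, S = FT/ln 2. The assay adds background B, so equally fast strains differ by ΔF × T/ln 2 on top of an unchanged B. Rapid division can therefore bury a real difference. Starvation nearly removes the loss term, which is why that control works regardless.

To reduce the loss term in fed cells, add fresh hydroxyurea to 200 mM to at least three log-phase cultures per strain at OD600 0.3, preferably in synthetic medium. Measure protein-normalized activity at zero, four and eight hours, alongside untreated portions. A rising mutant beside a flat wild type indicates induction, whereas a rising wild type signals drug stress. Unlike rapamycin, hydroxyurea should leave TORC1 active; verify this by blotting for Sch9 Thr737 phosphorylation.

Mass can still increase, so the slope is not an absolute flux. The model is a likely explanation supported by a single Atg13 allele. Without arrest, call a negative inconclusive.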